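Can a working protein fail a test because the test is too bare? The cancer protein EWS/FLI switches on genes through short DNA repeats. A mutant may barely activate a repeat presented alone, yet strongly activate the whole promoter containing it, perhaps assisted by adjacent factors. Removing context can remove support that nobody knew was there.

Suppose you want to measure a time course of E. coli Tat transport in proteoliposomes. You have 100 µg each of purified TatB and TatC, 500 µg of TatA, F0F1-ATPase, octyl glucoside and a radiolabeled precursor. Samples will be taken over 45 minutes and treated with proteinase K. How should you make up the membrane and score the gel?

Building from purified pieces means that only the contacts you supply will exist, so activity that leans on anything else is underestimated.

| Role | Gene activation | Transport |
|---|---|---|
| Core parts | Mutant and repeat | Precursor and TatABC |
| Natural setting | Promoter | Inner membrane |
| Support | Possibly adjacent factors | The glycolipid MPIase |

With phospholipids alone, your time course would be flat and good proteins would seem dead. Unlike the promoter case, this affects the wild type, and the helper is identified, so you can supply it directly.

Reconstitute the proteins with E. coli polar lipids, removing the octyl glucoside with Bio-Beads. Then add MPIase, as you would have to even with a crude extract. Fuse in MPIase/diacylglycerol liposomes by freezing, thawing and sonicating three times, to reach about 5% of each relative to final phospholipid. Divide protected substrate by input at each time, including the precursor band, since signal cleavage may be absent.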